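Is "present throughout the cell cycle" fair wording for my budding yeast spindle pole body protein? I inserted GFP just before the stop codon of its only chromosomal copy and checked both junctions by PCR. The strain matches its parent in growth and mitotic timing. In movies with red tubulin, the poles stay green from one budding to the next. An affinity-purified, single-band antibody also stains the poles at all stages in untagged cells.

Yes, that wording is fair, and you can go ahead with ordinary quantification.

A fusion and an antibody can falsely agree on permanent residence when the fusion is overexpressed and the antibody happens to recognize another, permanent pole component. Your GFP is on the sole chromosomal copy, under the gene's own promoter, so there is no extra gene or strong promoter to flood the pole. You have also followed healthy cells through entire cycles. The movies support the claim by themselves, whatever else the antibody might bind.

Measure background-subtracted pole intensity in each cell, correct for bleaching, and align the traces at anaphase spindle elongation. Plot the mean and standard deviation, state how many cells you followed, and show one complete time series. Mention the PCR and the comparison with the parent in your methods, and present the staining as consistent with the movies.

Just keep the claim to continuous presence. Individual molecules could still be exchanging with the cytoplasm, which is a separate question for a photobleaching experiment.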